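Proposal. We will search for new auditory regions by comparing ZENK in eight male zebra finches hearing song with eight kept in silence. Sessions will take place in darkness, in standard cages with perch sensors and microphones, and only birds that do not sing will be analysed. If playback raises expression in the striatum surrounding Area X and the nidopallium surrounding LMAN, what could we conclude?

Review. Most readers will worry about expression driven by singing, but analysing only nonsingers deals with that. My concern is that the treatment can provoke other behaviour to which the marker responds. A group with more of any such input scores higher, and the favoured explanation collects the credit. In brain imaging, for example, anatomically guided smoothing can beat ordinary smoothing simply by blurring less, while anatomy gets the praise.

Here hearing would be credited with the work of hopping. Even total darkness leaves half or more of zebra finches liable to hop during playback, and hopping induces ZENK in precisely these regions, even in deaf birds. Your result would show that playback affects them, without showing that they are auditory.

Please make measured stillness an entry requirement, since merely logging perch contacts corrects nothing. Add infrared video, and count hops, steps and wing movements blind over the session and the prior hour. Derive a threshold from resting controls before viewing tissue, and hold both groups to it. Request sixteen or more playback birds to retain eight, subject to a pilot, because that loss rate rests on little evidence. Claim a hearing response where awake, still listeners exceed still controls, and describe induction confined to movers as movement-associated.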